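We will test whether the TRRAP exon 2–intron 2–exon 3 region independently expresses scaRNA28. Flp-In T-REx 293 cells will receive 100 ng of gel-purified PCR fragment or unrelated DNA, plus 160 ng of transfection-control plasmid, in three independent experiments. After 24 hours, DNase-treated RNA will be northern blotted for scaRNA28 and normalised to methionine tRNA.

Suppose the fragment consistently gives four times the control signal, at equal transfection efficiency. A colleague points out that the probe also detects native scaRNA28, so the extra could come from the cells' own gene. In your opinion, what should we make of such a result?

Let's put the native gene in both lanes. The control cells have it too, so if their signal is one unit, we have three extra units to explain.

For our colleague to be right, the fragment would have to quadruple native scaRNA28, or raise it even further in the transfected cells alone. A general response to transfection won't do, because the controls receive unrelated DNA at equal efficiency. We would need a sequence-specific effect, such as soaking up a repressor. That is conceivable, but nothing here suggests it, and we have just supplied many copies of the sequence encoding this RNA.

Could we be detecting the added DNA itself? DNase treatment and a band at the mature RNA's size make that very unlikely. The purified fragment also carries no vector promoter, and occasional joining to the control plasmid is an unlikely source of such a consistent rise.

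We should take the result as good evidence that the region can express scaRNA28 independently in these cells. It doesn't locate the promoter or show how much the chromosomal gene uses it. A small sequence tag could formally confirm the RNA's origin, but the shared probe does not undermine the conclusion.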